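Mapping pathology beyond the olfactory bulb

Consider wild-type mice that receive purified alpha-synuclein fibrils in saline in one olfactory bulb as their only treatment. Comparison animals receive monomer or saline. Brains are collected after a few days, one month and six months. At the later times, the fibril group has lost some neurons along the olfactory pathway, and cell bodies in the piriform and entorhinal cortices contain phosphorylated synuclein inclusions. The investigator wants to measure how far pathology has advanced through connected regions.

Downstream labeling in a degenerating pathway needs special care when the protein is expressed from an AAV. Dying terminals may release particles that transduce target neurons, and a reporter-only control with healthy axons cannot exclude this. These mice, however, received purified protein alone. There is no vector to release, so ordinary mapping is appropriate, without reporter co-injections or vector genome assays.

1. Confirm placement. Use the earliest brains to check the needle track and the initial extent of the injected material. Apply exclusion rules fixed in advance.

2. Define the regions from an atlas. Include direct partners of the bulb, regions two or more connections away, and nearby regions with little connection to it.

3. Stain evenly spaced sections for phosphorylated synuclein and a neuronal marker. Put every treatment in each staining batch, and set the background threshold using the saline and monomer animals.

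4. Count on coded slides. For each region and hemisphere, calculate burden as 100 × inclusion-bearing neurons / all neurons counted.

5. Estimate neuron numbers in the same regions and compare them with those of controls. Burden can fall at late times simply because affected cells have died.

6. Compare treatments and times with the mouse as the experimental unit. Sections from a single brain are repeated samples of that animal.

7. Relate the order of appearance to the anatomy. Inclusions that arise first in direct partners and later in more remote ones, while controls remain clear, support progression along connections.

The investigator can report such a pattern as the spread of seeded pathology. As in any fibril experiment, neurons that project to the injection site may have taken up the original material through their own axons, so regions with no direct connection provide the better evidence for passage from one neuron to another.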